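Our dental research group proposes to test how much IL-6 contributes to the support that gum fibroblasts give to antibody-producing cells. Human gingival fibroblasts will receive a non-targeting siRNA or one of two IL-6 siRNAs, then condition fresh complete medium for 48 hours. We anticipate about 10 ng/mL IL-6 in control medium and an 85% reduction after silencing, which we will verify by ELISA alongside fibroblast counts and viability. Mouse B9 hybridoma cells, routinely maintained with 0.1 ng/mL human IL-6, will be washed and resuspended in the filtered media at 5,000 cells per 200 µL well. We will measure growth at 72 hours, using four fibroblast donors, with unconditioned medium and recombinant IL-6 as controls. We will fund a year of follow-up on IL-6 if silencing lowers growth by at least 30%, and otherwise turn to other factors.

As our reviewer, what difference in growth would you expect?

An 85% reduction from 10 ng/mL leaves 1.5 ng/mL of IL-6, fifteen times the concentration on which you maintain B9 cells. These cells respond to a few picograms per millilitre, so both control and silenced media should sit on the plateau of their response. Consumption is unlikely to change that, since each silenced well starts with 300 pg for only 5,000 cells.

A difference could still arise for other reasons. Transfected RNA can provoke an interferon response or injure fibroblasts, changing what they secrete, but your non-targeting control, two sequences and viability counts cover much of that risk. Conditioning in fresh medium limits carryover of transfection reagent, and washing removes the maintenance IL-6. The medium itself is a greater concern, because after 48 hours it has lost nutrients and gained lactate, and it may contain IL-11, which can also support B9 cells. Used undiluted, it could shift growth relative to unconditioned medium for reasons unrelated to IL-6.

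Your controls would not rescue the decision. The ELISA could confirm excellent silencing, recombinant IL-6 could give strong growth, and all four donors could agree on no effect, even if IL-6 supplied all of the support. B9 cells were also selected for IL-6 dependence, so a positive result would show that the fibroblasts release active IL-6 while saying little about what gingival plasma cells need.

I therefore expect little or no difference in growth, well short of 30%, and I am quite confident of this if your concentration estimates hold. As written, the rule would probably make you abandon IL-6 regardless of its importance.

I recommend testing each medium as a dilution series in fresh medium, from about 1:10 to 1:100,000, beside a full recombinant IL-6 curve. If IL-6 accounts for most of the activity, you should need roughly seven times as much silenced medium to reach half-maximal growth. Replace the 30% criterion with that shift in potency, and confirm the effect on primary human antibody-secreting cells before committing the year.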